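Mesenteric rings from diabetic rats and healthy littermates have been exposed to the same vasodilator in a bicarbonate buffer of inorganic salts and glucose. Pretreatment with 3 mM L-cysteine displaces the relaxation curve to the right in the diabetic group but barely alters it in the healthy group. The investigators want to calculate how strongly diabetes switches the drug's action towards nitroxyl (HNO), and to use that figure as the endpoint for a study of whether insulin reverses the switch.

Begin with how a shift arises. In a simple model, a drug acts only through HNO, delivered in proportion to dose, and cysteine leaves a fraction f of that signal active. Equal relaxation then requires 1/f times the dose. Thus ΔpEC50, the control pEC50 minus the pEC50 with cysteine, equals −log10(f), and the fold shift is 10^ΔpEC50.

It follows that even a pure HNO donor gives no shift when f approaches one. Comparing groups reveals a change of mediator only if cysteine works in both.

Here that assumption is unsafe. Without a chelator, cysteine added minutes earlier can barely affect Angeli's salt in healthy mesenteric arteries, yet shift it roughly eightfold in diabetic ones. A single known donor can therefore mimic the proposed switch. EDTA restores inhibition in healthy vessels. Copper-dependent oxidation of HNO to NO is the likely but unproven explanation, and the evidence covers one donor in one tissue, so local controls are essential.

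The procedure follows from this.

1. Treat the healthy result as inconclusive, and repeat both groups with about 26 µM EDTA throughout. The inhibition already seen in diabetic rings remains valid.
2. In every group, including any given insulin, run the drug and Angeli's salt with and without 3 mM cysteine added five minutes earlier.
3. Estimate ΔpEC50 and the change in maximum with confidence intervals. Real curves may flatten instead of shifting, and either counts as inhibition.
4. Interpret each group separately. Inhibition of both agents supports HNO without proving it, inhibition of Angeli's salt alone argues against extracellular HNO, and inhibition of neither means assay failure.
5. Probe NO with 100 µM hydroxocobalamin added 15 minutes earlier, expecting DEA/NO to shift roughly four- to eightfold.

Only then calculate the diabetic minus healthy difference in cysteine's effect. It is a reasonable endpoint if it persists while Angeli's salt is inhibited comparably in both groups.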